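What destroys an organism need not destroy the trace we measure. Today's reading made that point with spiders stored for years, unrefrigerated, in strong ethanol. Their RNA can still be pieced into thousands of coding sequences, probably because losing water slows its decay. An expedition for fresh animals may thus solve a problem that doesn't exist.

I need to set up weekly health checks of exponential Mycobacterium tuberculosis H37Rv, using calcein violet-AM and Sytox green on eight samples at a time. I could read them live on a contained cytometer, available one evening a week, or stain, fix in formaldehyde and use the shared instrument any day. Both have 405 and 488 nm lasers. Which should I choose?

The awkward route's only attraction is that it avoids a harsh treatment, and harshness is a poor guide to what remains detectable. Live reading would be my collecting trip, with the fixed tubes as the neglected jars. I would give up flexibility and run infectious samples to avoid an imagined drop to 60–70% live.

For reasons not established, both stains come through formaldehyde. Healthy cells read about 90–95% calcein-only and 0–5% Sytox-only, albeit on one laboratory's evidence. I'll stain for an hour at 37°C, pellet, and fix in buffered 4% formaldehyde for 30 minutes, with inactivation validated here. Then I'll confirm the baseline on a young culture, placing the Sytox boundary around its stained live population.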